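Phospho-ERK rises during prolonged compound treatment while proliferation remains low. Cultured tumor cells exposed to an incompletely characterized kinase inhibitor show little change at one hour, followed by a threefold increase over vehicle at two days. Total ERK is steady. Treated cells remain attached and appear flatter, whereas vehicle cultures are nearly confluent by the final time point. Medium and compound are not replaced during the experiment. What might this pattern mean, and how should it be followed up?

My first suspicion is that phospho-ERK has fallen in the controls as they became confluent and depleted their medium, making the sparser treated cells look activated. Compound decay or feedback relief could also produce a real rebound, while flattening may reflect extra space or early senescence.

Repeat at 0, 1, 6, 24 and 48 hours on one blot, including vehicle cultures seeded to match the treated cells' final density. Compare unchanged medium with daily replacement of medium and compound, harvesting well after feeding to avoid the serum response.

If density matching and feeding remove the difference, culture conditions explain it. Otherwise, add compound alone for the last two hours. Suppression suggests decay, while persistence with raised phospho-MEK favors feedback. Check DUSP6 transcripts for ERK output, and use EdU labeling after washout to test whether arrest is reversible.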